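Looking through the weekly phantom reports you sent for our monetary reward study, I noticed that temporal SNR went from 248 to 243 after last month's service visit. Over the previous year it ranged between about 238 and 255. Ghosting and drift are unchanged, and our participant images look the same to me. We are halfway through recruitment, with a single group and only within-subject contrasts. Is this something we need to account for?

No, you don't need to account for it. The change from 248 to 243 is about 2%, and the new value sits comfortably within the previous year's range of 238 to 255. With ghosting and drift unchanged, it looks like ordinary week-to-week variation.

Even a real change of that size would barely reach your results. Temporal SNR in participants is usually limited largely by physiology and motion, and your contrasts compare each person with themselves, so a slight difference in scanner noise would affect precision negligibly and would not favour one condition.

Carry on recruiting with the same protocol, without adding a covariate or rescanning anyone. Note the service date in your study log, along with any software or hardware changes. If the visit included a software update, compare one DICOM header from before and after to confirm that TR, TE, flip angle and acceleration settings carried over.

It would be worth another look if readings stayed below about 238 for two or three weeks, dropped suddenly by 10% or so, or came with new spikes or ghosting. In that case, the first step would be to repeat the phantom scan with careful positioning, and then call the engineer if it persisted.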